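**Study guide: predicting from simplified assays**

Gel filtration sorts molecules by size to reveal complexes. It finds none between trimers of the scaffold gephyrin and a truncated partner, collybistin, in plain buffer. Larger gephyrin oligomers or added brain lipids allow assembly, probably through a self-contact that is suppressed in trimers.

Two-hybrid tests report binding through yeast growth. Proteins normally held in a membrane by their tails can lose their partners when those tails are deleted, perhaps because the tail region makes contact or sets their orientation. In both cases, simplification takes away something that binding relies on.

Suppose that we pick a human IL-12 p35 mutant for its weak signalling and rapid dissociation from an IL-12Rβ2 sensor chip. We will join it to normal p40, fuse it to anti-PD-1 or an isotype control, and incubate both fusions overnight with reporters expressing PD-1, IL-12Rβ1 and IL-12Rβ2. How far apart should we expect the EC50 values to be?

The mutant is chosen on a stripped-down receptor but used on a complete one, where additional contacts can sustain binding.

| Case | Tested | Omitted |
|---|---|---|
| Gephyrin | Bare trimers | Lipids or larger assemblies |
| Two-hybrid | Soluble domain | Membrane tail |
| IL-12 | IL-12Rβ2 | IL-12Rβ1 and the cell surface |

The comparison suggests that our mutant binds cells better than the chip implies. What follows is a particular fact about IL-12: if cell binding persists, expect nearly equal EC50 values. The antibody probably replaces only the initial capture, which normal p40 already provides. The evidence covers few designs, and milder mutations may differ.

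To obtain a useful gap, choose a mutant that has lost binding to cells carrying both chains, starting at the p40 interface. Compare candidates with wild type by flow cytometry at 10 pM to 1 µM, using a shared tag and no targeting antibody. Subtract receptor-negative background, and fuse those that bind poorly yet still signal at high concentrations.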